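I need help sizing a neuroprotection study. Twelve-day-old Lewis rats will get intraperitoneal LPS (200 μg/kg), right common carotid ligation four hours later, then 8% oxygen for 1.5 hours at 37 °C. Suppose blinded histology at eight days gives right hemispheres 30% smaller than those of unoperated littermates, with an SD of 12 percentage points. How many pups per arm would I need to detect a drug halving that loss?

On the face of it, you need about 12 pups per arm with usable histology. Halving a 30% loss gives a difference of 15 percentage points, which against an SD of 12 is a standardised effect of 1.25. For a two-sided test at 5% with 80% power, the normal approximation gives n = 2 × (1.96 + 0.84)² × 12² / 15², or about 10 per arm. Allowing for the t distribution takes this to just over 11, which rounds up to 12. For 90% power, you need 15 per arm. Both figures assume a similar SD in treated pups.

The reference littermates are unoperated, so the 30% includes any effect of anaesthesia and neck dissection as well as the intended insult. That could upset the calculation if the operation itself caused a sizeable share of the loss and the drug could not touch that share. However, brief anaesthesia and a neck incision do not remove anything approaching a third of a hemisphere. Even unilateral carotid ligation usually causes little damage in rat pups without hypoxia, because collateral flow compensates. Your drug and vehicle arms will also undergo identical surgery, so any small contribution is shared, and the 15-point target remains appropriate.

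The number you enrol must allow for deaths during and after hypoxia. Using a rough planning allowance of 20%, start with 15 per arm for 80% power or 19 for 90%, and substitute your own mortality rate once you know it. Randomise within litters, balance the sexes between arms, and include litter as a block in the analysis. Keep a few unoperated littermates as the size reference, in addition to these numbers.

The straightforward calculation holds: for 80% power, aim for 12 evaluable pups in each of the drug and vehicle arms, enrolling about 30 in total.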